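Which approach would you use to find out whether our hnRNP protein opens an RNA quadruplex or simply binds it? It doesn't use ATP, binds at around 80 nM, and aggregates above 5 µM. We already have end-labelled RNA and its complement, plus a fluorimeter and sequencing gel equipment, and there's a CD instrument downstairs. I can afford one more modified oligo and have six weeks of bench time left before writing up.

I'd start with RNase T1 footprinting, since you already have the materials, and spend the oligo on a doubly labelled RNA for an independent fluorescence test. Order it now, as delivery may take two or three weeks.

T1 cuts unpaired guanosines but spares those in tetrads. Fold trace labelled RNA in 100 mM KCl, add protein from 0 to 1 µM, and digest lightly enough to leave about 80% intact. Include RNA in LiCl as an unfolded reference, an alkaline ladder, and protein without T1 to reveal contaminating nucleases. Increased cutting in the G-tracts is good evidence of opening. Continued protection is ambiguous, because the protein could be covering unfolded guanosines.

The other methods help resolve that:

- For FRET, place fluorescein and TAMRA on either side of the quadruplex, retaining any flanks needed for binding. Titrate protein into 10 to 20 nM RNA, using the annealed duplex as an open reference. Opening should lower FRET over the binding range. Excite the acceptor directly too, and look for opposite donor and acceptor changes, since protein contact can alter dye brightness.

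- CD is the best fallback if the oligo is late. Try 2 µM unlabelled RNA with up to 4 µM protein and follow the band near 263 nm, subtracting protein alone. Single-stranded RNA also contributes there, and you may not reach saturation if several proteins bind each RNA.

- Complement trapping is a quick supporting experiment, but hnRNPs can accelerate annealing themselves, so faster duplex formation doesn't prove opening.

I'd spend two weeks on footprinting, two on FRET and the rest on repeats. Check binding by gel shift in the same potassium buffer first, and compare short and hour-long incubations, because capturing transiently unfolded RNA can be slow. Unchanged FRET and protection at saturating protein would support binding to an intact quadruplex.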